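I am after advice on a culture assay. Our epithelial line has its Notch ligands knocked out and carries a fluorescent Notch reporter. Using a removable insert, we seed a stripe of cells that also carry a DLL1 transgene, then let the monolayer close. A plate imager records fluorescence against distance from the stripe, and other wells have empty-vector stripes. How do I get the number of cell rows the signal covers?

Distant fluorescence may rise without Notch signalling, for example if DLL1-expressing stripes alter crowding. Comparing only with empty vector could therefore exaggerate the spread.

Repeat the assay in a matched line that also lacks Notch receptors, using both DLL1 and empty-vector stripes. It needs its own empty-vector wells because receptor loss may change resting fluorescence. At every distance, subtract the DLL1-induced rise in receptorless cultures from the rise in your original line. Count consecutive rows whose remainder is convincingly positive across independent platings. This presumes that both lines share the same artefacts, so compare their density and DLL1 expression.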